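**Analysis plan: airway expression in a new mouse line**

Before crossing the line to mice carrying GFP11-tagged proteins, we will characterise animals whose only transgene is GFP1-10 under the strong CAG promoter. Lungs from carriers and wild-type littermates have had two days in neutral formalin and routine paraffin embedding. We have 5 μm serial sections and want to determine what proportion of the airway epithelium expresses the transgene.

GFP1-10 is an incomplete protein that is essentially nonfluorescent until it binds GFP11, which these uncrossed animals lack. Conventional immunostaining is therefore the appropriate first step.

Had the lungs contained plenty of intact TagGFP2 or mScarlet, we would first have imaged a dewaxed, DAPI-mounted section, since residual fluorescence can make antibodies unnecessary. Labs differ in their success with that shortcut, so it requires a check against adjacent stained tissue known to express the reporter. Here there was no usable fluorescence even before fixation.

After deparaffinisation and rehydration, we will perform antigen retrieval, block, and apply a polyclonal anti-GFP antibody verified to recognise the fragment. Detection will use a fluorescent secondary with a DAPI counterstain. Wild-type and secondary-only slides will be processed in parallel and photographed with the same unsaturated settings.

A reader unaware of genotype will score systematically sampled airways against a threshold derived from wild-type epithelium. For each mouse, we will report stained epithelial cells as a percentage of all epithelial cells examined.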